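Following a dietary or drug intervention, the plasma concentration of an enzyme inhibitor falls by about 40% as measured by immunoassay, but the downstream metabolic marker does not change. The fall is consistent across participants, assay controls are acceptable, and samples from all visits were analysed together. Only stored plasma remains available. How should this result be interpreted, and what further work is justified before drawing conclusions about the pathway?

The result supports a fall in immunoreactive inhibitor, but it does not yet show that enzyme activity changed, or that the pathway is unimportant. Consistency and joint analysis make batch error unlikely, although attributing the fall to the intervention still needs a control group or period.

The likeliest explanation is that a 40% fall is too small to alter the marker. The inhibitor may remain in excess, the enzyme may not be rate limiting, or other routes may compensate. Next, the assay may not reflect the functional pool, because it counts latent, cleaved, complexed or unassembled forms, or because the inhibitor acts in tissue. Finally, the marker may be too variable, too slow or sampled in the wrong state, such as fasting when the effect is postprandial.

Start with the existing data. Check whether the marker's confidence interval excludes the change you would have predicted, since a wide interval makes the result inconclusive. Plot individual changes in inhibitor against changes in marker, bearing in mind that a uniform fall leaves little range for correlation. Check also that collection and storage were comparable, as baseline samples are usually the oldest.

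The most useful experiment is a functional assay of inhibitory capacity, or of enzyme activity if the enzyme circulates. Start with 10 to 20 pairs of previously unthawed aliquots, blinded and run together, after confirming that activity survives freezing and the anticoagulant is compatible. Alongside it, check dilution linearity and spike recovery before and after intervention, and confirm the fall with a different antibody pair or targeted mass spectrometry. These checks can all pass even when much of the protein is inactive.

If the fall is not confirmed, suspect interference or altered epitope recognition. If concentration falls but inhibition holds, measure the active or free fraction. For example, ANGPTL3 appears to inhibit endothelial lipase only as a trimer, yet may circulate mostly as monomer, and ordinary sandwich assays count both. In that case, use the same monoclonal for capture and detection so that only oligomers give signal, and verify its selectivity on size-fractionated plasma. If concentration and inhibition both fall, the marker is probably buffered or insensitive, and a more immediate substrate or product is worth measuring.

I would stop there. Stored plasma cannot establish tissue activity or flux, which would need a new study with a challenge test or tracer.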